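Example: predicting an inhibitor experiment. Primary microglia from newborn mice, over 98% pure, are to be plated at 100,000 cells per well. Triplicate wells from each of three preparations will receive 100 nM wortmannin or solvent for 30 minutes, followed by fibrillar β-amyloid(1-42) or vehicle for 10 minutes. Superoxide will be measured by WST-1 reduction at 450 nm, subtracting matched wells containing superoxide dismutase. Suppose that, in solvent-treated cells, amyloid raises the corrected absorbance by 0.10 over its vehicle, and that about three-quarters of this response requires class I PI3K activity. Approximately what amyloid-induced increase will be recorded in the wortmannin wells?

Let's start with what we subtract. Each well has a superoxide dismutase partner, and each amyloid condition has a vehicle partner with the same pretreatment. Scattering by fibrils and reduction of WST-1 by other routes should cancel in the first subtraction. If wortmannin lowers resting superoxide, that cancels in the second, provided we use the wortmannin-plus-vehicle wells as its baseline.

Next we ask whether the inhibited wells really lack class I PI3K activity during the measurement. Wortmannin is unstable in culture medium, which matters in experiments lasting hours. Here, however, 100 nM is roughly twenty or more times its half-inhibitory concentration, it enters cells quickly, and it binds covalently. Thirty minutes should inactivate nearly all the enzyme, and little will be replaced in the next ten. Even if 10% of the dependent response survived, we would add only about 0.008 to the result.

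We should also ask whether those wells lose anything besides class I activity, because that would not cancel. Wortmannin inhibits class III PI3K, which can support oxidase activity on phagosomes, and it begins to affect myosin light chain kinase at around this concentration or higher. These could trim the remaining response. But we are measuring an early, extracellular signal with a cell-impermeant dye, so effects on internal compartments should contribute little. With only 0.025 left to lose, even removing a third of it would shift the result by less than 0.01.

So we keep the quarter that does not need class I PI3K: 0.10 × 0.25 gives an amyloid-induced increase of about 0.025 absorbance units over the wortmannin-treated vehicle wells, or roughly 75% inhibition.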